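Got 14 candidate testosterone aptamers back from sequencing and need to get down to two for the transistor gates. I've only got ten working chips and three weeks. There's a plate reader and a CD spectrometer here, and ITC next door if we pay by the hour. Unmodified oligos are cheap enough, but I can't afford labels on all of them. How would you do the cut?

I'd screen all 14 unlabelled, confirm the best three or four by ITC, and save the chips for the final pair.

1. On day one, group the sequences by family, enrichment and predicted fold. Order all 14 plus a scrambled control, keeping any primer bases that form part of a stem. Book the ITC and check delivery times for thiolated oligos.

2. In week one, run a dye displacement screen. Fold the oligos in selection buffer by heating to 95 °C for five minutes and cooling. Start with 1 µM oligo, 2 µM thioflavin T and 0 to 20 µM testosterone in triplicate. Hold ethanol at 1% throughout and include wells without DNA. Look for a dose response absent from the scramble, and try SYBR Green I if staining is weak.

3. Run CD at about 5 µM oligo, from 220 to 320 nm, with and without 20 µM testosterone. Subtract the testosterone blank, since it has its own CD signal. A reproducible change suggests the rearrangement a gate needs to sense a neutral target. Include highly enriched dye negatives, because displacement misses some binders. Work at your sensing temperature, since temperature alters the unbound fold and an aptamer already in its binding shape can bind silently. Before dropping a flat candidate, retry at the coolest and warmest temperatures you could use.

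4. Early in week two, take the shortlist to ITC. Testosterone is poorly soluble, so put about 10 µM in the cell and 100 µM aptamer in the syringe. Match the solvent exactly and run an aptamer into buffer blank. Allow about a day, using your intended sensing buffer and temperature.

5. Choose two confirmed binders, preferably from different families, favouring a clear structural change over slightly tighter affinity. Order them thiolated immediately. In week three, use four chips for each and two for a thiolated scramble. The signal may vanish or reverse with temperature, though yours might not, so compare the same chips at about 18, 25 and 37 °C. Accept a reproducible dose response in either direction, and calibrate at the temperature you'll use.

If the screens are ambiguous, incubate each oligo with testosterone, spin through a 3 kDa filter and measure free steroid by ELISA, with a control lacking DNA to correct for filter losses. Keep testosterone stocks in glass, as dilute steroid sticks to plastic.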